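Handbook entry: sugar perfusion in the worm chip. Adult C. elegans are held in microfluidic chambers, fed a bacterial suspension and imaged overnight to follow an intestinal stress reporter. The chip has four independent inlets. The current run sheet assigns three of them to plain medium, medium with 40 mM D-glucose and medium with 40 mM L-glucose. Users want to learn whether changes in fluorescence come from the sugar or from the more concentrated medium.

Both added solutes are reducing sugars with the same chemical reactivity. L-glucose is not metabolized, but it can reproduce a glucose response, so overlapping traces would leave the cause unresolved.

1. Supply 40 mM sorbitol through the fourth inlet on every run. This matters most, because it adds osmolarity without glucose's reactivity.
2. Match flow rates and rotate inlet assignments between chips, so that position cannot imitate a treatment.
3. Over a preselected time window, calculate sorbitol minus medium, L-glucose minus sorbitol, and D-glucose minus L-glucose. If effects add, these estimate the osmotic, shared nonosmotic and D-specific components.
4. Compare each glucose directly with sorbitol, using confidence intervals across chips, because a nonsignificant sorbitol response alone proves little.
5. Favor osmolarity when all three solutes act alike. If both glucoses act and sorbitol does not, favor a glucose effect that needs no metabolism.
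6. Repeat all four conditions with killed food, since live bacteria can consume D-glucose and sorbitol.

L-glucose is inactive for some readouts, so establish its behavior for each new reporter.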